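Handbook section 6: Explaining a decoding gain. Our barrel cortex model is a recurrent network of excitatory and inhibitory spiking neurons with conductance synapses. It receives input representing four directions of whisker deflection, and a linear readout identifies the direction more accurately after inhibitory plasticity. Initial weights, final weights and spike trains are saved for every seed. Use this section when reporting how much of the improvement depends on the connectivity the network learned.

Inhibition was plastic, so the overall excitation/inhibition balance probably moved. That alone can produce nearly the whole gain.

1. Quantify the shift. Before and after training, compute g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|), using mean peak conductances G, decay times τ, and resting and reversal potentials V.
2. Draw new weights from the initial distribution, multiply the inhibitory ones by g_trained/g_initial, and disable plasticity. Keep the inputs. This matched network has the final balance without having learned anything.
3. Compare its rates, interval variability and correlations with the trained network's. Adjust g if they differ, since a fair test needs similar dynamics.
4. Retrain each frozen network's readout. From held-out accuracies, report F = (trained − matched) / (trained − initial), with intervals across seeds. Values near zero mean that balance suffices.
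5. Never cite a collapse after shuffling as proof that learned wiring was required. Shuffling can leave strongly driven cells under-inhibited, causing damage of its own.
6. Near ceiling, repeat with closer deflection angles, because easy tasks can hide a structural benefit.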